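Can a result appear in every replicate and still be false? When splicing of the plant messenger RNA bZIP60 is scored by PCR product size, even unspliced template gives a small "spliced" peak, probably because hairpins disturb copying. It recurs reliably. Whenever a method makes its own variant of a molecule, repeating the method reproduces the variant.

**Exercise**

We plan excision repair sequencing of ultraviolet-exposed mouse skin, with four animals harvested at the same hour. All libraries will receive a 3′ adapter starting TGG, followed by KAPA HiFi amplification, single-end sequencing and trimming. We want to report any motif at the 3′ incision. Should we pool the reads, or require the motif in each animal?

**Solution**

All four samples undergo the same copying reaction, so anything it creates can be shared by all four. The counterpart of the unspliced template is a fragment with an internal TGG and no 3′ adapter. KAPA HiFi can amplify it, probably by mispriming on those bases, which are then trimmed as though they were adapter. The counterpart of the false peak is an end too near the lesion, followed by genomic TGG. If this happens in the mouse libraries, either analysis would endorse a false motif.

The splicing background can be subtracted using genomic DNA as a control. Here the suspect reads carry their own signature, so filter instead. For each animal and read length, compare the frequency of TGG directly beyond the 3′ end with chance. If it is elevated, most tellingly in short reads, delete matching reads at all lengths from every library and exclude matching background sites. Assess agreement among animals after that, and pool last.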